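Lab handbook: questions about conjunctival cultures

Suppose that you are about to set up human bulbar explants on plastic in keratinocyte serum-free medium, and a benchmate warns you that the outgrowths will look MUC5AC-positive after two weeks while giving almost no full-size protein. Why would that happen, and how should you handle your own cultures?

Your benchmate is right. Two-week outgrowths contain stained cells and release mucin, although MUC5AC mRNA is undetectable and lysates hold hardly any full-size protein. The reason is unsettled. Goblet cells might dedifferentiate while remaining stainable, or squamous cells might overgrow a few that still work. The procedure is the same in either case.

1. Save lysate from fresh dispase-isolated cells whenever tissue arrives, because each donor needs a starting value.
2. Lyse outgrowths on days 7 and 14, so that you can follow the decline.
3. Separate 12 µg of reduced lysate per lane on a 3–8% Tris-acetate gel and immunoblot for MUC5AC. This distinguishes protein sizes, which a stained slide cannot do.
4. Measure only the smear at about 500 kDa, per microgram loaded, because the smaller bands do not reliably follow the transcript.
5. Record each result as a percentage of the donor's starting value, since no acceptance limit is established. Where almost nothing remains, enter the culture as having failed to maintain MUC5AC production, whatever its staining shows.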